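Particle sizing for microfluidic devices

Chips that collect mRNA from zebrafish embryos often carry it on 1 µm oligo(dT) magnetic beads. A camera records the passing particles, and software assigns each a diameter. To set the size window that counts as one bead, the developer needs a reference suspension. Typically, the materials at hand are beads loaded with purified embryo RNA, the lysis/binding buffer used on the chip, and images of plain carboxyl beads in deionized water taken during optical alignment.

Prepare the reference from loaded beads in the high-salt, SDS-containing process buffer. With Tris, 0.5 M LiCl and 1% SDS, a diameter near 1.1 µm can be expected to persist. Water seems safer on electrostatic grounds, yet loaded beads can cluster there within minutes despite strong agitation, to around 3 µm in thinner suspensions and 6 µm at several grams per liter. The software would then count clusters as individuals. Carboxyl beads give no warning, because they stay separate in water.

Disperse the stock with a probe before every session. One minute at about 50 kW/m³ suits 0.4 L. Obtain the power density by multiplying water's density, specific heat capacity and rate of warming under the probe. Measure the most concentrated stock first, at once and after every five minutes of stirring, and accept it when the size holds and microscopy shows single beads. Recheck binding capacity as well.

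Evidence is limited to one kind of bead, and stabilization by SDS is inferred. Repeat the time course in embryo lysate and dilute chip buffers.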